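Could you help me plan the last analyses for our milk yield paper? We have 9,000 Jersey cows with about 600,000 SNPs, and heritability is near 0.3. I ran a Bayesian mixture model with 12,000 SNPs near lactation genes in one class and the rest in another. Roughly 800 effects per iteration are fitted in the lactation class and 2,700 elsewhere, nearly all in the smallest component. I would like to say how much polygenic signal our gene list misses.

Those 2,700 effects could be missed signal, leakage from your lactation class, or both. Cattle have long-range linkage disequilibrium (LD), so models such as BayesRC can assign a hard-to-locate small effect to one of many outside substitutes. With a few thousand causal variants, even a complete list might leak a few hundred effects or a few thousand. That range rests on idealised simulations and cannot serve as a correction.

First, run several independent chains and tabulate mean counts by class and component. Neither agreement between chains nor a sensible total validates the split.

Next comes the work that decides your claim. Simulate phenotypes for your 9,000 cows at heritability 0.3, keeping their genotypes and your classes. Put all causal variants in the lactation class, then move, say, 10%, 25%, 50% and 75% outside. Refit replicates of each scenario, and report all that reproduce your table. If all-inside does, your counts cannot show that anything was missed, though they cannot show that the list is complete either. If only scenarios with outside variants match, report that range.

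Express enrichment as (800/12,000)/(2,700/588,000), or about 14.5-fold. This is probably conservative.

For variance, weight each class's small, medium and large counts by 0.0001, 0.001 and 0.01, then compare the sums. Heavy leakage can put up to about a third in a class with no causal variants. Still, discount outside variance or small outside effects only if your simulations show substantial leakage.

To find particular missed loci, sum inclusion probabilities in 50 kb windows, since linked SNPs divide the support. Look for well-supported large outside effects in weak LD with your lactation SNPs.

Finally, compare accuracy in validation cows against a model without classes. A near-perfect list should help noticeably, but a modestly enriched one may bring no gain.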